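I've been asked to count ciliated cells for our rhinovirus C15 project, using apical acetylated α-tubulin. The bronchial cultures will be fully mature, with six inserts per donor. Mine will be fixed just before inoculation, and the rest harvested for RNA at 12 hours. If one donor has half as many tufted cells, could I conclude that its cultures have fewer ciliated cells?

I'd be naming cells by a delicate structure in an experiment that injures them, and injured cells can stop displaying what identifies them. Rhinovirus C can disperse apical tubulin within 12 hours while the lineage marker FOXJ1 persists, making ciliated cells look non-ciliated. Labs disagree on this, so anyone scoring infected inserts should check it, assigning identity by FOXJ1 and recording cilia separately.

But that error needs infection to precede fixation, and my inserts will never meet the virus. A consistent difference would mean fewer ciliated cells at baseline. I'll count tufts as usual, divide by total cells, and compare donors across replicate inserts.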